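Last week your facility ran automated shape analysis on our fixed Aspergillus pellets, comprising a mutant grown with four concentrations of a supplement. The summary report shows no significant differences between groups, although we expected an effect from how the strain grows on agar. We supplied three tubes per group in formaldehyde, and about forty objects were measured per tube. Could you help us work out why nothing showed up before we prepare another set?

The summary alone can't tell us why, so please hold off on new samples until we've rechecked the existing images. My first suspicion is that the analysis hid a difference. Size filters can discard stunted pellets, outlines can miss loose hyphae, and a combined shape score can stay flat if pellets get rounder while patchy regrowth lowers their solidity. We should compare the lowest and highest doses by eye, check the outlines and rejected objects, and plot diameter, aspect ratio and solidity separately. If solidity falls as the others improve, we should check the edges for healthy hyphae before counting that as deterioration. If the groups look different, reanalysis may be enough.

If they really look alike, the doses may not span the response in liquid, where complex ingredients or carryover can supply the supplement. Uniformly healthy pellets suggest that, so use washed spores, defined medium and lower doses. Uniformly stunted ones call for fresh supplement and higher doses.

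A noisy trend would point to limited replication. Forty objects per tube is reasonable, but your sample size is three, or one if the tubes shared a flask. Testing for a dose trend is more sensitive than comparing pairs.

For another set, use four or five independent flasks per dose, include zero supplement and the parent, and sample with wide-bore tips. Record dry weight too, because a growth effect on agar need not change pellet shape.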